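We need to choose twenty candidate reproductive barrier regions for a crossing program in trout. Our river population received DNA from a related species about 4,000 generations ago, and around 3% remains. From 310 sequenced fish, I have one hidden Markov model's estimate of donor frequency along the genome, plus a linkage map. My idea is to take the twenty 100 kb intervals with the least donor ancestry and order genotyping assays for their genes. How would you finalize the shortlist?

Hold the order until you know whether another program would choose the same intervals. With so little donor DNA of such an age, maps tend to match poorly over tens to hundreds of kilobases and become consistent only across several megabases. An empty interval may simply hold tracts too short to detect in any fish. Since tracts are shortest where recombination is high, your list could favor those places for purely technical reasons.

1. Build maps from the same fish with three callers. Keep both posterior averages and hard calls at a range of cutoffs.
2. Put them on one evenly spaced grid with recombination, capping extreme rate estimates.
3. Decompose every chromosome with the maximal overlap Haar wavelet transform. Simple bins blend local and regional variation, so shared broad trends can make fine detail look reproducible.
4. For each pair of maps and each scale, compute ρ = mean(ab)/√[mean(a²)mean(b²)], where a and b are the coefficients and their mean squares are the variances. Combine the chromosomes that contain that scale, weighted by length, and obtain jackknife errors by omitting each in turn.
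5. Let the finest scale with strong agreement set your minimum region width. This decision shapes the whole shortlist. The megabase guideline rests on thin evidence, so use your own curve.
6. Correlate each map with recombination in the same way. Selection against donor alleles predicts positive values. Negative fine-scale values that shift with caller or cutoff point to uneven detection, though they do not prove it.
7. Rank regions at the supported width, retain those depleted in every version, and check whether gene density explains the pattern.

You will probably end up with broad regions containing many genes, so spread your assays across each one. They remain candidates, because drift also creates gaps and callers can share blind spots. Let the crosses test and narrow them.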